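Medium for adult mouse pituitary organoids is rich in added growth and signalling factors. Newborn cells grow far more organoids when several of these supplements are omitted, possibly because they supply some themselves, while adult yield hardly moves. The adult recipe therefore hides their advantage. Any standard condition can penalize one group more than another.

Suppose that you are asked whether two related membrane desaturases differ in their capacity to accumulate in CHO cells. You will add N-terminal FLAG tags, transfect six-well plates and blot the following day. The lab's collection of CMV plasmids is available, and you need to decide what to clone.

The desaturases correspond to the two ages, and the plasmid to the medium. A poor match would make a capable protein seem inherently weak. Vector effects do not divide out just because the vector is shared: one coding sequence may be limited so much more that a large difference disappears on recloning. The 5′ untranslated region is a plausible cause, but there is no known ingredient to omit, so change backbones.

1. Clone both genes into two vectors with different 5′ untranslated regions, keeping tags and Kozak sequences fixed.
2. Transfect at least two preparations of each construct side by side.
3. Check band linearity with diluted lysates, and normalize to loading.
4. Calculate the ratio of the desaturases in each vector. Report a changing ratio as vector dependence, and investigate mechanism only for a persistent gap.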